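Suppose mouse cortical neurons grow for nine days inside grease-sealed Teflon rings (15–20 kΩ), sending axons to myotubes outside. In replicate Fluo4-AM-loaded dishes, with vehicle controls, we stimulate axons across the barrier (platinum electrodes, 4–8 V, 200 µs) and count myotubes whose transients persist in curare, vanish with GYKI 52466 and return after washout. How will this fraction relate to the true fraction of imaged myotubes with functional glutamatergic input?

A myotube is counted only if its evoked calcium transient survives nicotinic blockade and reversibly disappears under an AMPA receptor antagonist. Vehicle controls and recovery on washout make bleaching or rundown poor explanations for that pattern.

One concern is that the pulse could spread through the bath and excite myotubes directly. Applying 4–8 V across 15–20 kΩ drives about 0.2–0.5 mA, with nearly all the voltage falling across the grease seal, where the axons run. In the open medium, the field would be roughly tenths of a volt per centimetre or less, well below the several volts per centimetre or more generally needed with such brief pulses. Moreover, a directly evoked transient would persist in GYKI and fail the criterion. Direct excitation could therefore only hide an innervated myotube, and should be rare except immediately beside an electrode or a leak.

GYKI could also act on synapses between the cortical neurons, silencing a myotube indirectly. However, the axons reaching the myotubes cross the barrier and are stimulated there, so their activation needs no intervening synapse. A false positive would also require transmission onto muscle that used neither nicotinic nor AMPA receptors, which is unlikely to be common with cortical axons.

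Finally, an input could be missed if its axon is not recruited or its depolarisation is too weak to release calcium. The concentrated field at the seal favours recruitment, and the relatively high input resistance of cultured myotubes favours a response, although the weakest contacts may still escape detection.

The measured fraction should therefore be a good, somewhat conservative estimate of the true fraction of imaged myotubes with functional glutamatergic input. Specifically, it reports those with AMPA receptor input strong enough to evoke a calcium transient, and appreciable inflation by the stimulus is not expected.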